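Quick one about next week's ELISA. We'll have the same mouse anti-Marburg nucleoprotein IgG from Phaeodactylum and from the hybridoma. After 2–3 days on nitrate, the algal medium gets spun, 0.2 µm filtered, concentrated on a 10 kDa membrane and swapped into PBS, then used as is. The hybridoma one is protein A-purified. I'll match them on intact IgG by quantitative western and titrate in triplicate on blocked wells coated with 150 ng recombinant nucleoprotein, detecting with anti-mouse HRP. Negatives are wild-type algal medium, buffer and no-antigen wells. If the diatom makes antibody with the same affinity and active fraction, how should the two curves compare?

With equal intact IgG, affinity and active fraction, the curves should lie on top of each other. The one asymmetry is that your algal antibody brings along whatever else the 10 kDa membrane retains, so I'd ask whether that material could suppress binding.

It would have to mask the nucleoprotein, block the antibody or degrade one of them during the incubation. Phaeodactylum secretes fairly little protein, and there's no reason for any of it to recognise either partner. The wells are already blocked, the buffer exchange removes salts and small molecules, and your western matches on IgG that has survived intact. The extra material is also diluted at every step of the titration and washed away before the conjugate goes on. Antibodies routinely titrate well in serum-containing hybridoma supernatant, which is far richer in protein.

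So expect overlapping sigmoid curves, with the same plateau and half-maximal concentration within the error of your western, and all three negatives near background. Using the algal preparation unpurified is fine.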